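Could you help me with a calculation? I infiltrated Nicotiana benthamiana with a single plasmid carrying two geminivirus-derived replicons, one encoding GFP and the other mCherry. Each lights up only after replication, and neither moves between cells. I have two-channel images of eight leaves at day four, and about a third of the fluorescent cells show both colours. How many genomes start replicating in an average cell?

That fraction alone cannot tell you. Sharing a plasmid equalises delivery, but one colour may still supply far fewer founders. Doubles then become scarce, and assuming 50:50 can halve your estimate.

Go back to the images and count green-only (G), red-only (R) and double-positive (B) cells for each leaf. Assuming independent Poisson founders, green averages λg = ln(1 + B/R) per cell and red averages λr = ln(1 + B/G). Your answer is their sum, λ. Report it alongside the green share, λg/λ, and bootstrap whole leaves for intervals.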